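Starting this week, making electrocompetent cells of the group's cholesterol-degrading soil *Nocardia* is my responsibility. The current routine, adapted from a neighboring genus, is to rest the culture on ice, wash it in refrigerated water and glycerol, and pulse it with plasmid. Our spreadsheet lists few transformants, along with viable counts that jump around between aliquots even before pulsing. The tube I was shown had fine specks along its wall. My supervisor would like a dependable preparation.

A transformant colony appears when DNA reaches a cell, the pulse lets it in, and that cell survives to grow under selection. Clumping probably interferes by hiding cells from DNA and exposing them unevenly to the field. It also distorts viable counts, because many attached cells make just one colony. Our specks and erratic counts fit that picture, so tuning the pulse against survival could mislead me.

Cold washing can itself bring on clumping in *Nocardia*. I will therefore harvest without the ice rest, at 2,400 × g for 10 minutes at 15 °C. Three deionized water washes and a 10% glycerol wash will follow, all at room temperature. Only the final glycerol suspension goes on ice, for immediate use.

Since this approach has support from only one strain, I will carry half of each culture through cold washes. With densities and final chilling matched, I will compare microscope views and colonies per microgram, corrected for the fraction plated. If independent cultures favor room temperature, that becomes our routine.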